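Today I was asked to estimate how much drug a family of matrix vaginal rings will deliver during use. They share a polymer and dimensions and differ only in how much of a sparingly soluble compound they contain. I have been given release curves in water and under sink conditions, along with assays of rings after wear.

My instinct is to scale the sink curves, but that presumes the polymer stays in control. So little vaginal fluid could saturate, making extra loading nearly useless. I will read overlapping water curves as a hint and, since the mechanism is unproven, check whether worn rings' losses level off too. Then I will fit each sink curve, keep its amounts, and divide its rate constants by (1 + γ) so that release at removal equals loading minus mean residual. Each loading gets its own γ, and I will predict only between calibrated loadings.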